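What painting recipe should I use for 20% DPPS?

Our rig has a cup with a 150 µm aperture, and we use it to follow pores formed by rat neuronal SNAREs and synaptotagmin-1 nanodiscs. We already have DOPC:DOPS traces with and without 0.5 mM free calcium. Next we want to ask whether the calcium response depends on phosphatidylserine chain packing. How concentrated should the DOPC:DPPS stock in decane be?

Make the stock in water, at 30 mM total lipid, and save decane for the end. DPPS is too insoluble in decane for painting, while falling back on DOPS removes the packing you are testing.

Spot 5 µL of stock, premixed with 1 µL of t-SNARE liposomes, onto the aperture. After 60 minutes lying in a vacuum desiccator, the cup is ready to mount. Add trans buffer, press the top until liquid passes through, add cis buffer and close the hole with a decane-dipped brush. Treat the DOPS membranes likewise.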